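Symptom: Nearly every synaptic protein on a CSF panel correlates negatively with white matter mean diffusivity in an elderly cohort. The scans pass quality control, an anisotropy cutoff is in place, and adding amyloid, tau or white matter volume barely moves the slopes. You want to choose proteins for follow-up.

Possible cause: Enlarged ventricles may dilute proteins while inflating diffusivity through CSF contamination of voxels. Your safeguards exclude neither effect.

Action: Regress ventricular volume on intracranial volume and add the standardized residual to each protein's model in each region, keeping the same participants. Compare slopes and confidence intervals, and compute the fraction lost, 1 − (new slope / old slope). Describe steady slopes as independent of ventricular size and greatly reduced ones as inseparable from enlargement. Reduction does not prove artifact, since the mechanism is unconfirmed and enlargement also reflects real degeneration.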